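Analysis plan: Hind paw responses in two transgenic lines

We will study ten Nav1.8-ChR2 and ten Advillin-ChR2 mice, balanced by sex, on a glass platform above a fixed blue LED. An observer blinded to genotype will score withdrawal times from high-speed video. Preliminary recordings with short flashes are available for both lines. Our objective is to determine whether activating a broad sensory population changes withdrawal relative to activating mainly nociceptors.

Genotypes will be compared under two waveforms, because the synchronous firing caused by flashes can understate differences. Each mouse will receive suprathreshold 100 ms pulses and eight 15 s linear ramps in counterbalanced order, at least two minutes apart. Light will end at withdrawal. A common slope will be fixed after piloting for latencies near 1–2 s in the faster genotype.

The two primary outcomes will be each mouse's median ramp latency and its within-mouse coefficient of variation, defined as SD/mean. Both will be tested by permuting genotype labels across mice. Nonresponses will be tabulated and censored at 15 s, and coefficients affected by censoring will be flagged.

Secondary outcomes will be the proportions and latencies of fast and slow pulse responses, separated at the histogram trough. Cumulative plots will identify individuals under each waveform.

We will examine paw illumination, trial-order trends, and full-ramp responses in additional opsin-negative controls. Licking and guarding will inform any statement about pain. Because prior evidence is sparse and desensitization may affect ramps, we will assume neither separation nor a mechanism.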